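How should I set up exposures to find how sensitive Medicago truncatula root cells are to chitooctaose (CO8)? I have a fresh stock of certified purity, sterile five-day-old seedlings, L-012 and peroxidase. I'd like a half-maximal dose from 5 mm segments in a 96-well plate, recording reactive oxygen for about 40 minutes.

**Best answer**

The usual worry is short oligomers in the stock, but fresh, certified material covers that.

Think instead about the interval when your reagent and your specimen can act on each other. An unprotected ingredient keeps reacting after mixing, so what you pipetted soon stops being what is there. Fish breeders see this in sole semen, which deteriorates within minutes, probably because urine activates the sperm. They draw it straight into storage solution, so protection is waiting when it arrives.

Your vulnerable ingredient is CO8, and the root's own chitinases attack it. Roughly half can be gone in 10 minutes, replaced by weaker elicitors, so you would underrate the cells' sensitivity.

Have your protection waiting too. After an overnight rest, give segments 30 minutes in 1 mM acetazolamide, which inhibits chitinases. Replace that with 200 µL of CO8 and detection mix, again containing 1 mM acetazolamide, and read immediately. Don't rely on rinsing, since tissue can keep secreting enzymes. Cover roughly 0.1 nM to 10 µM with and without inhibitor, matching DMSO at 0.1%, and report both fitted values, remembering that protection is only partial.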